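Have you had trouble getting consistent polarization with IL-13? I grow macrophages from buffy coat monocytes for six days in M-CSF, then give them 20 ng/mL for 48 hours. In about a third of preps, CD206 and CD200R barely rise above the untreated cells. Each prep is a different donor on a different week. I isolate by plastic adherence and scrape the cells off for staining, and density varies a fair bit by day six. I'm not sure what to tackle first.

Uneven IL-13 polarization is common, and I'd tackle the isolation and density first. Adherence gives variable monocyte numbers and lymphocyte carryover, so each prep matures differently. Use CD14 beads and seed about 100,000 cells per cm² in 50 ng/mL M-CSF, feeding on day three. If beads aren't possible, count and replate on day five. Stick to one serum lot and single-use IL-13 aliquots.

Stop scraping too, since damaged cells blur the staining. Try cold PBS with 5 mM EDTA for 15 to 20 minutes on non-tissue-culture-treated plastic, and include Fc block and a viability dye.

Meanwhile, check the raw fluorescence in your old untreated samples. M-CSF alone raises CD206, so a high baseline may be hiding the response. CD200R staying low as well makes a weak response more likely.

Donor and week are currently confounded, so freeze monocytes and run a good and a poor donor together with medium, IL-13 and IL-4, each cytokine at 20 ng/mL. If both now respond to IL-13, it was probably handling. If one responds only to IL-4, titrate IL-13 up to 100 ng/mL and check IL-13Rα1. If neither cytokine shifts the markers, check ALOX15 or CCL17 by qPCR before calling it a failure. If you just need reliably polarized cells, IL-4 is the easier choice.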